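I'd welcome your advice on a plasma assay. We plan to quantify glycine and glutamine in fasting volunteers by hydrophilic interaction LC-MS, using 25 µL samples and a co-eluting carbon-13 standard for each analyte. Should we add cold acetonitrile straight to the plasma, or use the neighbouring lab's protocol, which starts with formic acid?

Most people would ask about ion suppression, but your co-eluting standards correct for that. The more relevant issue is that part of the sample gets left behind, which depletes any target concentrated there. A crab's molting hormone can seem to vanish simply because dissection misses the small regions that store it.

For plasma, this requires the analyte to travel with the protein. Hydrophobic metabolites probably do, and in untargeted reversed-phase work, pretreating with 1% formic acid raises signal. Your two targets, however, are small, very polar and essentially free in solution, so the pellet has no special hold on them. Both can actually give lower signals on your type of column after acid pretreatment.

Take the direct route. Add the standards and 100 µL of cold acetonitrile, vortex, and chill for 30 minutes. Spin at 16,000 × g for 15 minutes at 4 °C, and quantify from the supernatant as usual.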